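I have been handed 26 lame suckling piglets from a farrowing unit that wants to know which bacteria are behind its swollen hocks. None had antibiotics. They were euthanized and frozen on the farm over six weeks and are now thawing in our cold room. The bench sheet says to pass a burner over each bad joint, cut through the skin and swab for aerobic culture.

Brief heat can miss bacteria in hair and creases, and thawing lets them multiply. I will clean each site, apply 70% alcohol, let it evaporate, move the bottle away, then flame for 2–4 seconds and cut with a fresh sterile blade. That may roughly halve mixed cultures, though the evidence is thin, so I will track my own rate. Plenty of contamination will remain. I will therefore swab a normal-looking opposite joint first in each piglet, and be wary of blaming any organism that turns up about as often there.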